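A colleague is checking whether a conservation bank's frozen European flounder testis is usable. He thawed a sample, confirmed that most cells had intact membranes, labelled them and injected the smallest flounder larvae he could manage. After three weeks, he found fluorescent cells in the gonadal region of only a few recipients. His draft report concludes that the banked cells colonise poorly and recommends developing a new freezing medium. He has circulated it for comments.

The report cannot yet blame freezing, because only very young recipients were used. Healthy cells may incorporate poorly in a host at the wrong stage, however immature its immunity. Senegalese sole illustrate the risk: uptake is at least twice as likely when metamorphosis is just starting, around ten days after hatching at 22 °C, as in earlier or much later larvae. Whether flounder behave similarly needs checking, and their calendar will be their own.

I recommend keeping the medium unchanged for now and freezing some expendable testis in it. Using several spawns, he should inject equal doses into premetamorphic larvae, larvae beginning metamorphosis, larvae finishing it and settled juveniles. Each stage needs replicate batches and untreated siblings, so that background deaths and natural fluorescence can be recognised. At three weeks, he should report the fraction of examined fish with gonadal label, with survival listed alongside.

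If one stage stands out, he should retest the banked material there. If all stages do badly, a comparison with fresh cells would help show whether freezing is responsible.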